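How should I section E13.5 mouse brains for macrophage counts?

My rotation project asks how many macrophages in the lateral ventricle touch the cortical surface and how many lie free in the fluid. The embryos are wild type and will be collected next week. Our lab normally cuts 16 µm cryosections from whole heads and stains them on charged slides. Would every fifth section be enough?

Change the preparation before choosing a sampling interval. Most of these macrophages are attached in the living embryo, but no tissue encloses them. In slide-mounted cryosections they come off and accumulate on the glass, so you would find too few on the surface and misclassify others as free. Fixation, sucrose, rinses and transfer are all suspects, and keeping the head whole is no assurance. Staining naked floating sections causes patchy losses that you cannot correct afterward.

What protects them is a second agarose embedding, done after cutting.

1. Fix the brain without opening its ventricles. Try 4% paraformaldehyde first.
2. Embed it, starting with 2–3% low-melting agarose at around 37°C.
3. Section at approximately 500 µm on a vibratome.
4. Gently drip more agarose onto each slice, moving and washing it as little as possible beforehand. Take the most care here, because the first block does not protect the lumen you have just opened.
5. Lay a coverslip on top, wait for gelling, and take it off.
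6. Leave the slice in its gel for immunostaining. Use CD206 for the macrophages and ZO-1 for the surface, plus Iba1 since you have no reporter. Try one to three days per antibody incubation.
7. Acquire confocal stacks away from either cut face, at depths where a plot of signal against depth shows uniform labeling.
8. Report attached cells per surface area and free cells separately. Any cells within the wall are counted per volume.

Settle fixation, gel strength and timing on spare embryos, and stage carefully, since E12.5 surfaces carry far more cells.

Expect densities and positions close to those in life, although the evidence is slim and Iba1-based counting needs checking. Empty stretches, clumps or cells on the glass suggest displacement. If you can borrow reporter embryos, compare slices before and after staining, or use in vivo two-photon imaging as a reference for superficial regions.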